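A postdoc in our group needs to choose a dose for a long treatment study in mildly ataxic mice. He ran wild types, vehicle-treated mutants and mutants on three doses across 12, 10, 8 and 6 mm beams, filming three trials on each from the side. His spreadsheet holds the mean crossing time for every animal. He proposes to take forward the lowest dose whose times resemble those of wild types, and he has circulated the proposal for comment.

This rule could select a dose that does nothing. An ataxic mouse may haul itself along on its belly about as quickly as a healthy one walks, so a normal time does not establish recovery.

Before choosing, he should have the videos scored blind to group. A walk has the belly clear and the paws stepping on top, a crawl involves dragging or clasping, and a fall, jump or rescue is a failure. For each mouse, he should divide walks by all attempts, failures included, and note whether it walked most trials. Fisher's exact test then compares groups at each diameter, using 0.05/4, with further correction for multiple doses.

The informative beams are those that separate vehicle-treated mutants from wild types, and they could be the middle ones or only the thinnest. A promising dose restores walking there, with times and slips, reported by style, in support. He should also examine weight and wire hanging, and confirm the benefit in ladder stepping patterns.

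Crawling is not fast in every line, and labs report mixed results. Comparing his own crawled and walked times on one beam will show whether it is here.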